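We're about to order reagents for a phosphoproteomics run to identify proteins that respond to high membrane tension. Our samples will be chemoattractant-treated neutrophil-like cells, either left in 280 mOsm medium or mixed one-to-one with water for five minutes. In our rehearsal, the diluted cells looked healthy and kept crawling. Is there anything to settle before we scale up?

First establish that tension rises. Such cells can buffer halved osmolarity, and continued crawling suggests yours did. Try one, two and three volumes of water, keeping chemoattractant concentration fixed. Measure tether force by atomic force microscopy on the same cells before and five minutes after each addition. Scale up with the least water that reproducibly increases force. You may need three volumes, giving 70 mOsm, where polarity should collapse. The threshold is uncertain and experience across labs is mixed, so test it in your own medium.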